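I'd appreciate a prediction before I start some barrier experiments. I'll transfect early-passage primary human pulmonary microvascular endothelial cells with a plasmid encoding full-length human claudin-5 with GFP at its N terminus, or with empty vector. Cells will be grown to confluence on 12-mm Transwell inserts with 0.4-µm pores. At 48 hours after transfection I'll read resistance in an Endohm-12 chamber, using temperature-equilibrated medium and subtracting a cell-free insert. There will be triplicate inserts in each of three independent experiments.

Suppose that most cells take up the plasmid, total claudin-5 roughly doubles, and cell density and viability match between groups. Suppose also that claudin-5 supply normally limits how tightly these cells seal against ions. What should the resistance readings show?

Let's picture the current crossing the monolayer. Most of it passes between cells, so if claudin-5 supply limits the seal, adding functional claudin-5 should raise resistance. With most cells transfected, and density and viability matched, we shouldn't have enough unmodified or bare area to short-circuit the gain.

We do need to ask whether the tagged protein reaches the junctions, since a doubling on a blot could include protein held in the ER or vesicles. Some retention is likely with plasmid expression, but nearly all the extra protein would have to be stranded to erase the effect. Our GFP sits on the cytoplasmic N terminus, leaving both the extracellular sealing loops and the C-terminal motif that binds ZO-1 free. Claudins tagged this way generally form junctional strands, and here they have native claudin-5 to assemble with. Retention might trim the increase, but is unlikely to abolish it. We can look for GFP along cell borders to confirm.

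We also have a small signal, because primary lung endothelium often gives only some tens of ohms above the blank, as a rough guide. The fixed Endohm electrodes, equilibrated medium and blank subtraction are well suited to resolving changes on that scale.

So we should see higher blank-subtracted resistance in the claudin-5 monolayers than in the empty-vector controls at 48 hours. My rough expectation is a rise of tens of percent. It needn't double, because current also passes through three-cell corners and occasional gaps that extra claudin-5 won't close.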